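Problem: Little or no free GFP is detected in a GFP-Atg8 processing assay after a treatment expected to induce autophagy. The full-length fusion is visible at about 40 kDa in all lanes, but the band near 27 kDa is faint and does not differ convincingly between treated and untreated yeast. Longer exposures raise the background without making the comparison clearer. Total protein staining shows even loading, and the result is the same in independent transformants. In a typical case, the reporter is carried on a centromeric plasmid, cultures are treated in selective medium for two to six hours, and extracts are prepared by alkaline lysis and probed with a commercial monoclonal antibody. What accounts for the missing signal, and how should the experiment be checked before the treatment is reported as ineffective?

Most likely, little reporter is reaching the vacuole because induction is weak under these conditions, but that conclusion needs a positive control. Split a log-phase culture into untreated, treated and nitrogen-starved portions, washing the last twice and incubating it in SD-N for four hours. Include atg1Δ if available. Starved wild type should give a strong free GFP band.

If starvation works, the assay is sound and the treatment conditions are the main suspect. Selective medium is rich in nitrogen, which suppresses autophagy, and its acidity or drug efflux can weaken some compounds. Try a dose range and a longer time course with matched vehicle controls. Start near OD600 0.2 and keep cultures below 1, since overgrowth induces autophagy in the controls.

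If starvation also fails, look at the cells by fluorescence microscopy. Evenly green vacuoles mean that delivery works and the blot is at fault. Some monoclonals recognize particular GFP variants poorly, and small proteins can transfer through the membrane. Run an extract containing plain GFP, use 0.2 µm PVDF, shorten the transfer and try another antibody if needed. Loading 0.2 to 0.5 OD units is normally enough.

Granular fluorescence moving inside the vacuole suggests undigested autophagic bodies. Check for pep4 or prb1 mutations and omit any PMSF from the culture medium. Dark vacuoles suggest a strain or construct defect, so test the plasmid in a known wild type and confirm that GFP is at the N terminus. The treatment itself could also block delivery or degradation, which would show as reduced cleavage when it is added during starvation.

Quantify free GFP as a fraction of total GFP signal in unsaturated exposures from three independent cultures. If the controls work and the treatment remains negative, confirm with Pho8Δ60, or a tagged cargo if selective autophagy is expected. If treated cells keep dividing, growth can dilute activated Pho8Δ60 and may hide modest induction, so also compare treatment and vehicle during a four to eight hour arrest with 200 mM hydroxyurea, checking that arrest alone leaves activity at baseline. A result that stays negative can then be reported as no detectable induction at the doses and times tested.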